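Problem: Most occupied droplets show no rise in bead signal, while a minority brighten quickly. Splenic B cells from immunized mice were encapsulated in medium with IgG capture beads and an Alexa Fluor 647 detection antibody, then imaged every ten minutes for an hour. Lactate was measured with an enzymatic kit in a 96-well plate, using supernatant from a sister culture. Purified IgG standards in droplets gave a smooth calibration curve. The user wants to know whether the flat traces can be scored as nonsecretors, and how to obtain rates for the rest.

Answer: Yes, score them as having no detectable IgG secretion. Most splenic B cells secrete little or no IgG, even after immunization, so this pattern is expected.

A flat trace can mislead when live B cells share a droplet with an enzymatic lactate mix. Together they can destroy Alexa Fluor 647 fluorescence, leaving secretion unmeasurable. Here the kit was used on supernatant in a plate and never entered the droplets. The dye is essentially stable with B cells alone, so the standard bead analysis applies.

1. Select droplets that contain exactly one cell and can be followed through every frame. Remove merged droplets and tracking or stitching errors as usual.
2. At each time point, divide the fluorescence on the beads by the fluorescence in the rest of the droplet.
3. Calculate the same ratio in neighboring empty droplets, and use its scatter to set your usual detection threshold.
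4. Call a cell a secretor when its ratio rises over time and crosses that threshold. Review any trace that starts high or peaks early, since a strong secretor can saturate the beads.
5. Convert ratios to IgG concentrations with the calibration curve, staying within its working range. Report a lower bound for cells that exceed that range too quickly to fit.
6. Fit concentration against time. The rate in molecules per second is the slope in moles per liter per second, multiplied by the droplet volume in liters and by Avogadro's number.
7. For each mouse, divide the number of secretors by the number of valid single-cell droplets, keeping the flat traces in the denominator. Report this frequency with the rate distribution and detection limit.

Read the lactate plate against its own standards and present it as a bulk result for the sister culture. The flat traces give no reason to repeat the run or add controls.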